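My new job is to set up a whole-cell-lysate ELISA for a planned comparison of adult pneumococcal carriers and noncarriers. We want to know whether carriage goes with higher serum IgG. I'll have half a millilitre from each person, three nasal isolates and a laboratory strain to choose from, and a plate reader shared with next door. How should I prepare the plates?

Whatever I grow has to represent bacteria as these people met them. Choosing a strain won't be enough, because one genome yields different sets of proteins under different conditions. If I pick the wrong conditions, antibodies could be abundant and still find little to bind.

By habit I'd harvest broth at mid-log. But carriage means aggregates and biofilms, which is probably why carriers' sera read weakly on broth lysate. I could flatten the contrast between the groups and decide that carriage leaves little trace.

Biofilm lysate picks up more of the carriage response, but only if the strain forms good biofilms. The human evidence is thin, and a dish isn't a nose, so I'll measure the gap myself.

I'll screen all four strains with 0.1% crystal violet and take a strong former. It goes 1:100 into Todd-Hewitt broth with 0.5% yeast extract, in a polystyrene dish, for 24 undisturbed hours at 37°C in 5% CO₂. After two gentle washes, I'll collect the layer and lyse it exactly like a parallel broth culture at OD 0.3–0.5. I'll match protein by BCA, coat each at 2 µg/mL overnight at 4°C, and run every serum on both before accepting that the groups are alike.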